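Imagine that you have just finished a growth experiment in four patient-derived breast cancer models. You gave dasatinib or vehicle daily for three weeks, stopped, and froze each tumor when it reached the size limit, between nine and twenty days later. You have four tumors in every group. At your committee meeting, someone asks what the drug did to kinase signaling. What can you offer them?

A phosphotyrosine profile comes from whatever state the tissue was in when you froze it, and your tissue had lived through three weeks of inhibition. You might reason from the half-life that everything reset overnight. But that number describes plasma. In the tumor, phosphorylation can stay low for one to three weeks. So offer them the samples you already have.

Tag your peptides, pull down phosphotyrosine, and clean up by metal affinity. Take your loading correction from the pull-down supernatant, or you may normalize away the very decrease you want. Then express each site as log2 of treated over mean vehicle, model by model, and test across models with Benjamini–Hochberg correction.

What should you expect? Src family kinases go down, substrates like protein kinase C delta go with them, and so do other targets like DDR1. Yes, even in tumors that grew back, which is why suppression doesn't prove dependence. And RNA sequencing may show nothing in common.

We have little evidence on timing and no established mechanism. For those, you would need timed harvests and drug measurements in the tumors.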